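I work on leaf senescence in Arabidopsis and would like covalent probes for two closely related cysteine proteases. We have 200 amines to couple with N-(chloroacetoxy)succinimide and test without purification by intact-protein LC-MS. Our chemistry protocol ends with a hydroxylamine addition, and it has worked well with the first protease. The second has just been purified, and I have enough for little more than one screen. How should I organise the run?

The usual approach is to quench the whole library and reuse the first protease's conditions, but that could waste your second protein. Hydroxylamine remains in the samples and makes some proteins lose their MS signal, even when a near relative is unaffected. How often this happens is unknown, and there is no established safe dose or substitute quencher.

1. Spend a little of each protease on the most important step. Set up DMSO, hydroxylamine alone, and amine-free reaction mixture both with and without quench. Use the complete incubation in step 5, then compare raw protein intensity, mass and adducts. Normalised spectra can conceal a loss.
2. Keep the quench only where signal survives. Otherwise leave it out, as long as the unquenched blank shows mainly unmodified protein. Ester background appears in steps of about 76 Da. If that background is heavy too, reduce the ester or purify the products.
3. Combine 20 µL of 10 mM amine with 20 µL of 20 mM ester and 30 mM diisopropylethylamine, all in DMSO. Reserve solvent-only and reagent-only wells. Check conversion by LC-MS after one hour.
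4. Split the library. Just before use, quench only the portion intended for a tolerant protease, at the concentration you tested.
5. Incubate products at a nominal 50 µM with 0.5–1 µM protease in 25 mM HEPES pH 7.5 and 50 mM NaCl for 24 hours at 4 °C, then measure labelling.
6. Read the background from the reagent-only wells. Accept expected single adducts that exceed labelling by the purified parent fragment at 50 µM, and reject compounds that label repeatedly.
7. Purify the hits and test them again.

Keep a separate ranking for each protease and treatment, since quenched and unquenched percentages cannot establish selectivity. Competitive profiling in leaf lysate can help distinguish selective probes from merely reactive or greasy compounds.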